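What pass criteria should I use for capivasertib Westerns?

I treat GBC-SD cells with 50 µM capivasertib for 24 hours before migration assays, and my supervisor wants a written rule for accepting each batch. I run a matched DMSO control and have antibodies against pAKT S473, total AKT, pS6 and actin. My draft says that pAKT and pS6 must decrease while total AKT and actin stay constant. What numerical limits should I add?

Capivasertib at 25–50 µM for 24 hours can lower total AKT protein, so your draft could reject successful treatments and favor weak ones. The drug also usually raises pAKT S473, even though the bound kinase is inactive. Revise both expectations as you work out the limits.

1. Establish even loading and intact samples with actin or a total protein stain. Never use total AKT for this.

2. For every target, calculate fold change = (treated band/treated actin) / (DMSO band/DMSO actin). The pAKT/total AKT ratio alone is misleading, because losing AKT inflates it.

3. Perform about three independent pilots with your exact cells, dose and timing, including replicate DMSO samples. Add pPRAS40 or pGSK3β, since pS6 reports AKT activity only indirectly.

4. Take the expected pAKT direction from those pilots. ATP-competitive inhibitors sometimes lower it, and whether that depends on the compound or the cells is unclear.

5. Derive cutoffs from the treated samples and DMSO variability, and lock them before collecting migration data. There is no standard amount of AKT loss to borrow.

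6. Write this rule: "Accept a batch when loading is even and pS6/actin is below the pilot cutoff relative to matched DMSO, confirmed by reduced pPRAS40 or pGSK3β. Total AKT may be reduced or unchanged."

7. Verify that the treated pilots pass and that one DMSO sample compared with another fails.

8. Measure viability alongside the blots. Weaker AKT and pS6 with intact actin fit a drug response, while fading of everything points to underloading, degradation or dying cells. If pS6 falls but an expected pAKT increase is missing, check whether AKT loss has hidden it.

Repeat the pilot whenever you change the inhibitor, line, dose or duration. Also remember that a passing blot cannot establish that a migration effect at 50 µM is specific to AKT.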